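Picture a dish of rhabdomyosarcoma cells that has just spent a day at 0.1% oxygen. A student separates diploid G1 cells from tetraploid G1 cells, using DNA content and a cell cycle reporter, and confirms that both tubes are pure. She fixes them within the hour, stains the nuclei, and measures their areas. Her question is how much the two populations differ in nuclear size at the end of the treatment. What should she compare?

Now, there is a time to distrust diploids taken from a severely hypoxic culture, and that is after they have been expanded. Over several passages in normal oxygen, their nuclei can grow to resemble those of their tetraploid siblings, so you need never-exposed diploids of the same passage as a baseline. But notice when she fixed her cells: within the hour. They had no chance to drift, and her question concerns that very moment. She should compare the two tubes directly, reporting median tetraploid area divided by median diploid area.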